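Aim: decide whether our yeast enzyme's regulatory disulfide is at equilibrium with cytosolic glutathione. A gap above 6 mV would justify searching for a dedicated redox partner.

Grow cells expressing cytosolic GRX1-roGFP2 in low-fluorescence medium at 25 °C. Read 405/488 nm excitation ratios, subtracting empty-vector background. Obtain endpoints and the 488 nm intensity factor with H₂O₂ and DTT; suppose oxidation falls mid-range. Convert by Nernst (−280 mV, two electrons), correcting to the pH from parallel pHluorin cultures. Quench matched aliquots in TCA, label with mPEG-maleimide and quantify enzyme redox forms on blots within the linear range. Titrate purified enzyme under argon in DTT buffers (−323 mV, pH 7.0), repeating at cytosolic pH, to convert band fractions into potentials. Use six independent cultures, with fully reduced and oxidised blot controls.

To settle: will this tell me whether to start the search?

I start by translating 6 mV into something measurable. A two-electron couple at 25 °C shifts about 30 mV per tenfold change in ratio, so the threshold is a factor of roughly 1.6, or a move from 50 to 61 percent oxidised. Linear blots can plausibly resolve that. The sensor is mid-range, and its endpoints and intensity factor are measured, so saturation there does not worry me. The enzyme is less certain, because near 95 percent oxidation the same shift changes the fraction by only about two points.

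An error of 0.1 pH unit is worth roughly 6 mV, which looks alarming. However, both disulfides should respond similarly to pH, so much of that error cancels, and the enzyme is titrated at cytosolic pH. Oxidation during handling also seems adequately controlled by rapid acid quenching and the blot standards.

The reference values do not cancel so reliably. The enzyme's midpoint is measured in your DTT buffers against −323 mV, while the sensor's is simply taken as −280 mV. That conventional figure could be off by roughly 5 to 10 mV for this fusion under your conditions, and the DTT scale has its own uncertainty of several millivolts. The mismatch could equal or exceed the threshold, creating a gap or hiding one. All six cultures would share it, so their agreement would offer no warning.

A real gap could also arise if glutathione exchange is slow relative to oxidation or new synthesis. That would not prove a dedicated partner exists, but you only want grounds to look.

As written, I think there is a substantial risk of a wrong decision. I would titrate purified GRX1-roGFP2 alongside the enzyme in the same DTT buffers at cytosolic pH and use that midpoint, so the reference error cancels. I would also start the search only if the gap's uncertainty interval, including error from any faint enzyme band, clears 6 mV. With those precautions, I would be reasonably confident.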